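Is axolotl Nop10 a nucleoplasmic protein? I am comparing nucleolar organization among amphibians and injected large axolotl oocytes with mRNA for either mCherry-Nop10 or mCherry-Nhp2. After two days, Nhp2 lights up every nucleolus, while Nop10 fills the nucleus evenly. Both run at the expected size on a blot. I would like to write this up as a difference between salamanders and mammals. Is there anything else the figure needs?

Calling Nop10 nucleoplasmic could mislabel a real nucleolar resident. Your oocytes made their nucleoli long before you injected, and you have tested whether fresh Nop10 can get a place in them. If the cores of the resident H/ACA complexes rarely swap subunits, it may have nowhere to bind. Nhp2 cannot vouch for it, because the same split occurs in Xenopus oocytes: tagged Nhp2 and Gar1 concentrate in nucleoli, while Nop10 and dyskerin show no detectable buildup.

Put the unchanged construct into early embryos, whose cells will keep assembling complexes. Include Nhp2, use the least mRNA you can image clearly, and look after gastrulation, allowing for the axolotl's slower development. Subtract background and take the nucleolus-to-nucleoplasm ratio in intact cells. A ratio well above one would overturn your conclusion. Do this before changing tags, and don't expect a larger oocyte dose to free occupied sites.

Embryos work for dyskerin in Xenopus, but that is not established for Nop10 or axolotls, and slow exchange is an inference. Treat this as a pilot.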